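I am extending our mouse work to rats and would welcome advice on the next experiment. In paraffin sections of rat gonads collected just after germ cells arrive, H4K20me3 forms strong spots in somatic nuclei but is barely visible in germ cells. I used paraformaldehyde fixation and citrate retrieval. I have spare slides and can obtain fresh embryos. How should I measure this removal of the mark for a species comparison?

First establish whether it is removed. In E11.5 mouse germ cells, routine fixation can make reduced H4K20me3 look absent, even after citrate retrieval. Somatic cells stain normally, so they cannot validate the negative. More fixation preserves the signal. The mouse section evidence is limited and may not transfer to rats, so compare preparations.

1. Dewax and rehydrate adjacent sections. Post-fix one set for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, and another for ten minutes at room temperature. Keep retrieval and staining identical, and include a germ cell marker.
2. Make nuclear spreads. Dissociate fresh gonads in a trypsin-like enzyme for six minutes at 37 °C and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2.
3. At constant imaging settings, compare mean germ cell and somatic intensities across whole nuclei and within DAPI-dense regions.

Signal that appears with longer fixation points to a preparation artefact. Claim removal only if both the extended fixation and the spreads show it.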